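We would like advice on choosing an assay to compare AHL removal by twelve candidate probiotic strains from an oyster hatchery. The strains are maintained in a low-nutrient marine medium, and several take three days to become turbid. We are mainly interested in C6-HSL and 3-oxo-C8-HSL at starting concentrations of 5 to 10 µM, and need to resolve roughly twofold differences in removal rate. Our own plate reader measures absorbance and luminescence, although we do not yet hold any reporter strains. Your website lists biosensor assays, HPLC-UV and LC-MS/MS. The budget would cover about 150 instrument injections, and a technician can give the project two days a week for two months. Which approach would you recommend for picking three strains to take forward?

I recommend a luminescent biosensor time course for all twelve strains, followed by LC-MS/MS on the best four. With replication, this should resolve twofold differences within your budget. LC-MS/MS throughout would leave too few time points, while HPLC-UV struggles as concentrations fall below your starting levels.

Obtain a LuxR-based reporter such as E. coli carrying pSB401, which responds to both compounds. Allow two to three weeks to establish standard curves in your medium. Test each AHL separately, diluting samples into the responsive range, and spike spent medium from each strain to check for interference.

Grow three independent cultures per strain, starting slow growers earlier. Resuspend at a common density, such as OD600 0.2, in medium with 50 mM MOPS at pH 6.8, so that growth rate and alkaline hydrolysis do not decide the ranking. Add 10 µM AHL, incubate at hatchery temperature, and sample at 0, 1, 2, 4, 8 and 24 hours, adjusting after a pilot. Include cell-free and heat-killed controls, and check the original supernatants once for secreted activity. Freeze clarified samples so that each series can be read on one plate. Rank strains by initial removal rate per unit biomass, corrected for cell-free loss.

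For confirmation, incubate the finalists with both AHLs together, since one injection measures both, although competition may shift the rates. Four strains, three replicates and six times use 72 injections, leaving ample room for controls, matrix-matched standards and repeats. Choose three that remove both compounds consistently, and check that they still outperform background loss at hatchery pH.

If obtaining a reporter takes more than a month, use LC-MS/MS alone. Screen all twelve in duplicate at two times with shared starting samples, then spend the remaining injections on the leaders.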